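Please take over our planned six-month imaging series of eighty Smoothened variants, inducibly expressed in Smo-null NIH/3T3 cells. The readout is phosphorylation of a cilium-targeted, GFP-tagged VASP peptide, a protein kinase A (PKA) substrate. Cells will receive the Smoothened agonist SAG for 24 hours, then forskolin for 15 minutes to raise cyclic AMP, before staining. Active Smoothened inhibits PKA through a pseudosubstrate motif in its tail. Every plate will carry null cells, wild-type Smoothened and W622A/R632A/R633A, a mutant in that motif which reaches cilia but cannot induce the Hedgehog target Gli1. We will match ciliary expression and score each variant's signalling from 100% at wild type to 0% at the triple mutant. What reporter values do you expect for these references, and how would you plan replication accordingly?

On the simplest model, null cells would show high phosphorylation, wild type would show low phosphorylation, and the triple mutant would resemble the null. Your whole scale depends on that last step, yet the evidence for it is failure to induce Gli1, which is a different measurement from peptide phosphorylation after forskolin.

Poor delivery of the mutant is not a concern, since it reaches cilia and you will match expression. Forskolin might overwhelm inhibition and leave all three references high, which the comparison of wild type with null would reveal.

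The harder question is whether wild type could lower the reporter without using its pseudosubstrate motif. From my knowledge of this pathway, active Smoothened can couple to inhibitory G proteins, and it drives the cyclic AMP-promoting receptor GPR161 out of cilia. Twenty-four hours of SAG allows ample time for both. Forskolin does not bypass them, because it acts on adenylyl cyclase, which remains sensitive to G proteins. The triple mutant may retain these activities and lower bulk ciliary PKA activity while still failing to protect Gli proteins. A difference between wild type and null would look the same under either mechanism, so only the mutant's actual reading can validate your zero.

My expectation is therefore high phosphorylation in null cells, lower phosphorylation with wild type, and a mutant value close to wild type. I think that more likely than a clean return to the null level, although results differ between labs on whether such a mutant still suppresses ciliary PKA activity, and I cannot justify absolute numbers. Your score would then divide by a difference near zero. Additional replicates would not make it meaningful, and using null as zero could label a Gli1-dead variant fully active.

Before scheduling the eighty variants, I would run just the three references, with and without SAG, in three or four independent inductions under your exact forskolin protocol, measuring Gli1 in parallel wells without forskolin. If wild type and mutant separate clearly, I would set replication from that gap and the variation between days, counting inductions as replicates. If they overlap, as I suspect, I would score the series by Gli1 induction instead.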